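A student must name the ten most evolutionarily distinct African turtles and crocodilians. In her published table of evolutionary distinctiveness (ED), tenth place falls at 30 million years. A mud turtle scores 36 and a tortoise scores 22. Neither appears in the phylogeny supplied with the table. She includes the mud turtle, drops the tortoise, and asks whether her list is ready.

1. Why might both decisions be wrong?

Both scores were imputed. Tree-derived scores can survive incomplete sampling, but genus means run high, sharing relatives' ED runs low, and even hybrids may inflate turtles.

2. What should she do?

She should sample complete dated trees, constraining missing species taxonomically, and rank by median root-to-tip Σ(branch length/descendant species). Findings vary, so she should compare old and new scores by method.

3. What could qualify either species without recalculation?

A split from its closest living relative over 30 million years ago would. Without independent evidence, both remain unresolved.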